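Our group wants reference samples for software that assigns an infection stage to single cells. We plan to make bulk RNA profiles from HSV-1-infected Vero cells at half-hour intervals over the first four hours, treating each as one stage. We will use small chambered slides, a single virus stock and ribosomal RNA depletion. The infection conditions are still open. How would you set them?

You will be treating equal elapsed time as equal progress. That works only if the steps after time zero take much the same time in every individual. Otherwise a population fans out again, no matter how closely it was gathered at the beginning.

Here each reference would be a blend of neighbouring stages. Your software could learn combinations of transcripts that no single cell contains, and then misplace real cells or reject them as abnormal.

The natural response is to gather the cells more tightly at entry. With HSV-1, however, even entry into the nucleus within a couple of minutes leaves expression widely staggered, probably because of variable events in the nucleus itself. Temperature and dose are more useful. Onset is tightened most at 39°C, and a multiplicity of about 20 brings the first cells closer to the median than an already saturating 5 does.

Bind at 20 for one hour at 4°C, rocking every quarter hour, and rinse once with cold PBS. Add one volume of ice-cold medium and then, at once, four volumes at 42°C. Call that time zero and maintain 39°C, using a separate slide for each harvest so that the others never cool. Verify the gain over 37°C with a native viral transcript, because it is established mainly for a heat-responsive reporter. Finally, profile 39°C mocks at every time, so that you can keep the host's heat response out of your stage signatures.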